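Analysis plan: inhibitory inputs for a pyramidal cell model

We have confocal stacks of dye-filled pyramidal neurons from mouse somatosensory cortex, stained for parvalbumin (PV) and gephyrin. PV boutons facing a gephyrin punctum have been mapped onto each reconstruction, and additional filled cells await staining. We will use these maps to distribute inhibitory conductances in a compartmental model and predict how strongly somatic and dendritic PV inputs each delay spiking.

We will rebuild the maps before modeling. Requiring gephyrin drops roughly a fifth to a third of somatic PV synapses but only a tenth of dendritic ones, shifting modeled inhibition toward dendrites.

In the remaining cells, we will count VGAT-positive PV boutons apposed to surface GABA-A receptor α1. Because α1's completeness is unproven, we will measure its misses separately on somata and dendrites against synapses identified by electron microscopy. Each compartment's model input will be (count − false positives)/detection rate, with false positives estimated by shifting the receptor channel.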